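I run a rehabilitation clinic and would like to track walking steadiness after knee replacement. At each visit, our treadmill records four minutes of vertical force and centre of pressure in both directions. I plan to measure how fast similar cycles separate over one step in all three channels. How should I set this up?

Let each curve set its window. In healthy walkers, log divergence climbs rapidly for roughly 0.5–0.75 stride in vertical force, 1.5–2 strides in sideways centre of pressure and longer fore-aft. Waveform period won't predict this, and one step captures different fractions of each climb.

Extend each curve to its plateau, then fit between its first crossings of 10% and 90% of the distance from starting value to maximum. Patients may have different timings, so inspect every fit, and avoid this rule where a slow rise dominates. Report your one-step slopes alongside.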